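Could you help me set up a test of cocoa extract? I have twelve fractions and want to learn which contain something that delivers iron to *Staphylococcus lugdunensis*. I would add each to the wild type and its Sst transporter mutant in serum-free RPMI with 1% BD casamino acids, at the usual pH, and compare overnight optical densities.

Add 0.05% heat-inactivated horse serum to your medium. Without it, the wild type gets iron through Sst unaided and grows while the mutant often fails, so an inert cocoa fraction can look active and a useful one can go unnoticed. Adjust the serum for your lot of casamino acids until neither strain grows without ligand, both grow with excess FeCl₃, and 50 µM norepinephrine rescues only the wild type. Then subtract each strain's no-fraction OD from its OD with each fraction, and pursue the fractions that lift only the wild type.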